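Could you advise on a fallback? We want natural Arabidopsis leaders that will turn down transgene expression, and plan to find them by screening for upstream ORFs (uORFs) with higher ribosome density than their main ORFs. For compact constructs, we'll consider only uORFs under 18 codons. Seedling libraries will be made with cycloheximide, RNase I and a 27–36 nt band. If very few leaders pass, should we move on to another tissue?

Before changing tissue, consider that your threshold is applied to material already sorted by length. Sorting can penalize a whole category of candidates if they yield more of the rejected size than their reference does. A new source would go through the same sorting.

The rejected size in your case is 21–25 nt, the footprint of a ribosome whose A-site is empty. Cycloheximide doesn't eliminate these. They can be especially frequent at and just after start codons, and one lab's work also places them at stops and in leaders. By asking for compact uORFs, you've chosen candidates made almost wholly of those positions. Their ratios are probably underestimated, so usable leaders could fall just below your line. This hasn't been tested directly, other labs' findings vary, and the gain from fixing it may be modest.

I would stay with seedlings and repeat the preparation with a 20–38 nt band, so freeze spare tissue now. Establish that the short reads are periodic, then normalize short and long reads separately and compare their profiles at starts, early codons and stops. Score each leader twice, once on long footprints and once on both classes. If the lists barely differ, another tissue is a reasonable next move. If more leaders pass on the combined counts, take those into your construct tests.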